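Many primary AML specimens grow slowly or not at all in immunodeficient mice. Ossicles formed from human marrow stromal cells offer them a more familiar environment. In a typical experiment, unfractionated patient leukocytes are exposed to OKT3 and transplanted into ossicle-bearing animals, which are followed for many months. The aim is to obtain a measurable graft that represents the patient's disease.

The route of transplantation must suit the form of T-cell control. Brief OKT3 exposure is generally adequate for intravenous delivery but can fail when cells are deposited in an ossicle or bone. Surviving T cells may then cause graft-versus-host disease ahead of a slow leukemia. Since blood-borne AML populates ossicles comparably without irradiation, the vein is preferred unless T cells have been physically removed.

Use ossicles aged 4–8 weeks. Treat leukocytes for 15–30 minutes with 1 µg OKT3 per million, and inject 0.4–1.0 million intravenously without washing. Monitor health and sample blood monthly. Score human CD45-positive cells bearing CD33, CD34 or CD14 separately from those bearing CD3, with a 1% threshold for each. At about 30 weeks, or a humane endpoint, examine individual ossicles as well as marrow, and confirm patient mutations.

The evidence is narrow, and findings across laboratories are mixed. Readers should check CD3 levels and ossicle grafts in their own system using a weak specimen, because a vigorous one can conceal T-cell escape.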